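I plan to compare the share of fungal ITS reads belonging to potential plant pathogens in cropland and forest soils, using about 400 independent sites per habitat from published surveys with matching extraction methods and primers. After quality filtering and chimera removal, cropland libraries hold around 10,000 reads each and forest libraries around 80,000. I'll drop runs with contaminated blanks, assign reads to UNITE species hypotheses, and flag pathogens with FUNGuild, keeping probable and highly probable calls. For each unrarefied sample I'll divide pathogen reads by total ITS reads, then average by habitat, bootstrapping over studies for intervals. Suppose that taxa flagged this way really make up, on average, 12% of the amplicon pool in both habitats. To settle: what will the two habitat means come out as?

The eightfold difference in depth catches my eye first, so I want to work out what it does to a proportion. Each read is roughly a random draw from the amplicon pool, with a 12% chance of belonging to a flagged taxon. A cropland library should therefore yield about 1,200 pathogen reads out of 10,000, and a forest library about 9,600 out of 80,000. Numerator and denominator grow together. The number of species detected climbs and then saturates with depth, but their combined share of reads has no such curve.

Could the shallow libraries still lose a meaningful share by missing rare pathogens? A taxon at one part in 50,000 will usually be absent from 10,000 reads, but when it does appear, it is recorded at five or more times its true share. Those outcomes balance on average. A minimum-count filter could break that balance, but none is planned, and it would have to selectively remove about a twelfth of the pathogen reads to shift the mean by one percentage point.

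What depth does change is precision. The binomial standard error per sample is roughly 0.32 percentage points in cropland and 0.11 in forest. Averaging 400 sites shrinks these to about 0.016 and 0.006 points. Real variation is likely to be much larger: if sites have a standard deviation of roughly 10 points, each mean carries about 0.5 points of error, and somewhat more with clustering by study. Rarefying would leave the expected proportions unchanged and only add noise.

I expect both habitat means to come out at about 12%, with any small gap reflecting which sites and studies were sampled. Dividing by total reads without rarefying is sound for this question, and the bootstrap interval for the difference should usually include zero.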